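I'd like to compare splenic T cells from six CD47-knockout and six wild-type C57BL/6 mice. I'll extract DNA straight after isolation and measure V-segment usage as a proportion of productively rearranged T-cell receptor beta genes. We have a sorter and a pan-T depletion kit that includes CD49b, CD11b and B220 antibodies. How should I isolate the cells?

Depletion can leave cells behind, and these distort a pooled measurement when they contribute to its signal or denominator. Mast cells that miss a plasmid, for example, still secrete and so mask its effect.

Your kit spares immature NK cells lacking those three markers, and knockout spleens have more. In anti-CD3/CD28 cultures they also divide, which is why proliferation comparisons need CD3, CD4, CD8 and NK1.1 staining before and afterwards.

You, however, are counting only productively rearranged receptor genes. NK cells don't assemble these, so they enter neither your numerator nor your denominator. Carryover may well differ between genotypes, but it cannot shift the proportions. Use the kit as directed on both groups, extract the DNA and sequence as usual.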